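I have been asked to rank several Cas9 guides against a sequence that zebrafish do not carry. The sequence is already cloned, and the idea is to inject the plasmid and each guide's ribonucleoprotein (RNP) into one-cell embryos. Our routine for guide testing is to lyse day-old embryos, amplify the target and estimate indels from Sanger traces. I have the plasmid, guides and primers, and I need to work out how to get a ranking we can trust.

Where will my PCR template come from? Cas9 cutting and repair happen mainly in nuclei, but much of the injected plasmid appears to stay in the cytoplasm, unedited. Our routine lysis would mix both pools. I would measure nuclear editing multiplied by the nuclear fraction of the plasmid, so a good guide could look dead. Washing cannot remove DNA inside cells. I need to isolate nuclei first.

My plan follows, with steps 2–5 ice-cold and spins at 4°C.

1. I inject 10 pg of plasmid into the cell, then about 3 fmol of RNP into the yolk, twice the genomic dose. Separate injections prevent cutting in the needle.
2. At 24 hours, I dechorionate 20 embryos per guide and wash them three times in 1 mL of buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6).
3. I grind them with a micropestle in 20 µL of buffer.
4. I spin at 10,000 × g for 8 minutes and save the supernatant separately.
5. I resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. I repeat this with the pellet.
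6. I bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K.
7. I incubate at 55°C for 2–3 hours, mixing occasionally, then at 95°C for 10 minutes.
8. I amplify about 600 bp with backbone primers, using 3 µL per 30 µL PCR, and analyze the traces with TIDE.

The evidence for this is thin and the dilution's size is unknown, so I will test the supernatant too. I will also clone a known endogenous target as a control, expecting somewhat less editing on the plasmid than on the chromosome. My ranking will hold only at equal doses.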